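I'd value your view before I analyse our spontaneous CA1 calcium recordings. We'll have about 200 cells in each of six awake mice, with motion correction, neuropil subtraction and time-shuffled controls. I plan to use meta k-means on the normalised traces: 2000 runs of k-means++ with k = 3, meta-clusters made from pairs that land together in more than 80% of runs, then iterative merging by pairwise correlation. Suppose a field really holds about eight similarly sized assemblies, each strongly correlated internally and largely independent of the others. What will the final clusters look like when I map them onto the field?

Eight similar assemblies among 200 cells contain roughly 25 cells each. The apparent shortage is in cluster labels, since every run must squeeze eight groups into three. What matters, however, is whether the same assemblies are combined often enough to cross the 80% threshold.

Cells in one strongly correlated assembly have nearly the same distances to the centroids and should travel together in roughly 90% or more of runs. For different assemblies, a 3, 3, 2 partition joins 7 of the 28 possible pairs, or 25%, and even a lopsided 6, 1, 1 partition joins only 15, or 54%. With independent assemblies of similar size and normalised traces, the alternative partitions fit about equally well, so changing the seeds changes the partners. Over 2000 runs, sampling error is about one percentage point, which is tiny beside the gap between roughly 25–55% and the 1600 shared assignments needed to exceed 80%.

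Weak residual correlations could favour particular pairings, but these would have to survive four out of five initialisations. That would probably take a substantial shared signal, such as common locomotion drive, which is at odds with the stated independence. Motion correction and neuropil subtraction further reduce artificial common signals.

The merging step could also collapse distinct groups if it were very permissive. Here, correlations between assemblies should be near zero, while fragments of one assembly should correlate strongly. Any sensible criterion will reunite the fragments and stop well before joining unrelated assemblies.

The final map should therefore show about eight clusters of roughly 25 cells, closely matching the real assemblies, with perhaps a few noisy cells unassigned. Using k = 3 does not cap the final number at three. Because position never enters the algorithm, the clusters will form compact patches if the assemblies are compact, and intermingled sets if they are dispersed.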